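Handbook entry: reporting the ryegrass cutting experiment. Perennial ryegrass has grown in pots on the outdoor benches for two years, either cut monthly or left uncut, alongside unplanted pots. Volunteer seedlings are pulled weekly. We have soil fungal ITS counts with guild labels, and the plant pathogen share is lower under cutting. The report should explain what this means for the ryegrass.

1. Divide each variant's treatment difference in mean share by the guild's difference, because one variant can supply most of it.
2. Look up the leading variants' hosts, because "plant pathogen" includes moss parasites. Pulling seedlings leaves moss behind. Absence from unplanted pots cannot identify the host, since their shade and moisture also differ.
3. Before proposing a mechanism, refit without the dominant variant and specialists on other plants, and report both effects. An effect that disappears with another plant's parasite gives no clear evidence of changed pressure on ryegrass.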